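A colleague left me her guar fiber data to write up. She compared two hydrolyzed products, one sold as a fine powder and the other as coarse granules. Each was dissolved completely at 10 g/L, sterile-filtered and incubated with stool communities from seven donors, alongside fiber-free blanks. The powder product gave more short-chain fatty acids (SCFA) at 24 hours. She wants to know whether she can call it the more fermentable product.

I should run the usual paired comparison and, if it holds up, call the powder product more fermentable in this assay.

Fine versus coarse would need more care if solids remained in the tubes. Inert particles can add modestly to SCFA, finer ones more so, even after a day in 5% glucose. With bran, I would test beads at several sizes and masses in sugar-containing medium before crediting nutrient access. Results differ between labs, so that always needs checking firsthand.

But both of these products were dissolved and filtered. The bacteria never met a grain of either, which leaves nothing for beads to control for.

I'll average replicate tubes, subtract each donor's blank, and calculate powder minus granules for each donor. After plotting those seven differences, I'll report their mean, a 95% confidence interval and a paired t-test. I'll describe the result as a difference between the dissolved products. If she wants its cause, chain length and purity are the next things to look at.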